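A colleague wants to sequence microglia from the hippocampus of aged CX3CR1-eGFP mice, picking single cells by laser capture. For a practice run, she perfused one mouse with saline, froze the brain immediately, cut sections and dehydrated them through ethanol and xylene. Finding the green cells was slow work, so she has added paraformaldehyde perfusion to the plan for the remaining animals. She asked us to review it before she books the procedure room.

Leave out the paraformaldehyde, which lowers RNA yield and quality. Fresh-frozen tissue usually fluoresces weakly, but sucrose keeps bright eGFP cells identifiable through ethanol and xylene without fixation. Perfuse with 20 ml of phosphate-buffered saline (PBS), then 20 ml of 20% sucrose in PBS. Refrigerate the brain overnight in 30% sucrose in PBS, and freeze it in isopentane at −40 °C. An RNA integrity number above 8 is achievable. The evidence comes from one laboratory, so first check visibility on a fully dried slide and RNA integrity in the tissue left after capture.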